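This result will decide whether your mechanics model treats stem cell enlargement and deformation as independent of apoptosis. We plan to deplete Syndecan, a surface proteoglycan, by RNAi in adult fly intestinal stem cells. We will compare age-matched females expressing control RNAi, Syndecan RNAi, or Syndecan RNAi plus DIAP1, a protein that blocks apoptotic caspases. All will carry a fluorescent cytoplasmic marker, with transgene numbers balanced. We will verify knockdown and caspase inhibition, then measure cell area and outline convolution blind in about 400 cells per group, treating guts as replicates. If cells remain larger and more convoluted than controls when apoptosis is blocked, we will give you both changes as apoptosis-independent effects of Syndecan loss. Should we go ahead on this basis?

Does adding DIAP1 weaken the RNAi or leave caspases running? An extra transgene could dilute the driver, but transgene numbers are balanced, and both knockdown and inhibition will be verified. Nor am I worried that 400 cells will exaggerate the precision, since guts are the replicates and scoring is blind.

Which cells actually end up being measured? A stem cell divides and passes its cytoplasm, including fluorescent marker and DIAP1, to its daughters. Some become enteroblasts, which grow, extend protrusions and eventually become polyploid enterocytes. Fluorescent protein persists after its expression stops, and the common escargot driver is active in enteroblasts anyway. Surplus enteroblasts can normally be removed by apoptosis, so DIAP1 could preserve large, irregular, labelled cells that the controls lose.

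Would that be enough to matter? Suppose those daughters have twice the area of stem cells. Raising their share from a tenth to four tenths moves the mean from 1.1 to 1.4 stem cell areas, a 27 percent increase without any stem cell growing. Convolution could shift in the same way.

Could DIAP1 also alter genuine stem cells? Caspases have nonlethal roles in differentiation and actin regulation, and DIAP1 influences cell motility, so it could. The decisive comparison sets Syndecan RNAi plus DIAP1 against cells with neither. If blocking apoptosis removed the Syndecan phenotype while producing its own enlargement, those cells would still exceed controls. None of the three groups reveals what DIAP1 does alone, so I could not tell those explanations apart.

I would not yet put both changes into the model on this basis. I am sure the ambiguity exists, though less sure how large it will prove. Add a balanced group expressing control RNAi plus DIAP1, and restrict measurements in all groups to identified stem cells, using Delta staining, for example. Then judge area and convolution separately, accepting each as independent of apoptosis only if Syndecan depletion still increases it relative to that DIAP1 group.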